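An enzymologist would naturally assume that fully active enzymes make the best assay. But when APC variants are compared for their help in tagging β-catenin for destruction, the other components tag so much unaided that the variants look alike. Partly inhibiting one kinase spreads them out.

My platelet reading runs similarly. Mildly inhibit myosin and the cells pull far less, yet keep their shape, probably because building that shape takes little motor activity. Both readouts have stopped responding to the thing being judged.

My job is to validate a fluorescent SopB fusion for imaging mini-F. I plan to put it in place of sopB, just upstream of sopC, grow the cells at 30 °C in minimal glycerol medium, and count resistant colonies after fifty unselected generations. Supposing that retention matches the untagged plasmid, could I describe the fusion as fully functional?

Retention corresponds to tagging or shape, and my fusion is a possibly weakened variant. With its genes next to its centromere, mini-F stays almost fully stable even when SopB stimulates SopA about sixfold less well. I could therefore approve a damaged fusion. The reason for this tolerance is unknown, so I can't just copy the kinase trick and turn something down. Lower expression can actually shrink the differences between alleles.

Stability in that layout needs backing from another. I'll put tagged and untagged operons on a low-copy pSC101 vector, each supplying a sopC plasmid stripped of partition and killing genes. I'll set expression so that untagged protein stabilizes fully, confirm similar protein levels, and select only for pSC101. If the tag weakens SopB as those mutations do, loss should rise sharply. I'll report both layouts.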